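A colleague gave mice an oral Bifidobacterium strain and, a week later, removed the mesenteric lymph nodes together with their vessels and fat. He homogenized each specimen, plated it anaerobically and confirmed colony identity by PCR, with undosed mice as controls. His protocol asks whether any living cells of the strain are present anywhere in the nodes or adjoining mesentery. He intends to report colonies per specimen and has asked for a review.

The analysis is appropriate. Node cultures mislead when they are taken as evidence of entry into lymphoid tissue, since bacteria on the capsule and in attached vessels also form colonies. That claim would require compartment counts across whole stained sections. Here, the question covers the nodes and adjoining mesentery together, so a living bacterium in any of those places is a true positive. Culture alone answers it. He should go ahead and report confirmed colonies per specimen for each mouse, with the detection limit and sampling day.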